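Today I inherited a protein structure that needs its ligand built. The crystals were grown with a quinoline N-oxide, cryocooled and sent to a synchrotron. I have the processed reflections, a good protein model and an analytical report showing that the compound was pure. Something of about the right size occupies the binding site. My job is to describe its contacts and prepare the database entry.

Most people would load the N-oxide restraints, refine and accept a good correlation. I cannot rely on that, because the oxygen may have hopped to carbon, possibly in the beam, while the ring still fits. Precedent is slim, so my own map must decide. Before building anything, I will empty the site of waters, calculate difference density, settle the ring's orientation and see where oxygen attaches. If it is on carbon, I will deposit that isomer and report both compounds. If it is on nitrogen, the N-oxide stays. If I cannot tell, I will keep the N-oxide and record my doubt.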